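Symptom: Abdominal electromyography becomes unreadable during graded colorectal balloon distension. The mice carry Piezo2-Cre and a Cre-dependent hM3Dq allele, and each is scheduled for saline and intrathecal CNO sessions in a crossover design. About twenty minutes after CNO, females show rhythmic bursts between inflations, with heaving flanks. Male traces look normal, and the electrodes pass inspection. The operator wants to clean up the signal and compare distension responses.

Heaving flanks shortly after CNO in females of this genotype point to dyspnea. End the session, seek veterinary help, and cancel further dosing. Filtering cannot rescue these recordings. Intrathecal delivery does not protect females with lineage-wide hM3Dq, and systemic dosing has no established window either, with male doses proving lethal.

Restrict the receptor anatomically in new Piezo2-Cre mice that lack the hM3Dq allele. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry, about 5 µL in 20 µL of saline, into four colonic muscle sites along a 1 cm stretch about 3 cm from the anus. Wait two months. Run distensions before and within one to two hours after 2 mg/kg intraperitoneal CNO, checking respiration. Afterward, look for mCherry in T13–L2 and L6 ganglia and confirm that L4 is unlabeled.

Run males alongside as positive controls, and test sex by treatment. An unchanged female response with good labeling may be real and is not grounds for more drug. That expectation comes from limited saline-infusion pressure data, so pilot both sexes to learn whether balloon responses behave similarly.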